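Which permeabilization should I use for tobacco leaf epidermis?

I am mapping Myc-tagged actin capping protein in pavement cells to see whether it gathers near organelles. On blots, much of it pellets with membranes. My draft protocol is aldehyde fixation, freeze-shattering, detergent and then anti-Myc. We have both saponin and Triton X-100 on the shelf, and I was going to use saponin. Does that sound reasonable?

Crosslink with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) before the tissue meets aldehyde, and keep it present during fixation. Another actin-associated complex, ARP2/3, can wash out of aldehyde-fixed leaves despite resisting 1% Triton in microsomes. MBS holds it well enough for dilute Triton, whereas saponin alone is unproven.

Use PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) plus 0.05% Triton as your base, at room temperature. Add MBS freshly from dry DMSO, avoiding Tris, glycine and thiols, which quench it.

Start with 20 minutes in base plus 400 µM MBS. Follow with an hour in base plus 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Rinse in base twice for 10 minutes, freeze-shatter, and permeabilize for an hour in PBS with 0.1% Triton before washing and staining.

This extrapolates from limited ARP2/3 evidence, so include no-MBS and untagged samples at matched exposure. Counterstain actin too, because an actin-positive cell without Myc signal points to protein loss.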